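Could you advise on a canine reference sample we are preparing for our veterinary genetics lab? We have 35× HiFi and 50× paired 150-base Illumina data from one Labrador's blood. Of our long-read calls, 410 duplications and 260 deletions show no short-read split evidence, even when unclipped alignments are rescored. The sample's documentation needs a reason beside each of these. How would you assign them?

Give each call two numbers before giving it a reason. Absent split reads can mean either a reference-like junction or a distinctive one that was scarcely read correctly. The second is the usual story for human duplications and a substantial minority of deletions, though your dog may differ.

Work with calls spaced at least 4 kb apart. Make a consensus from the variant-carrying HiFi reads, including 2 kb flanks. Insist on a single event of the expected length, three or more well-matching spanning reads and no residual variants, since a faulty consensus imitates bad sequencing. Mark other calls unresolved.

For the first number, extract all 150-base windows crossing a breakpoint. Find the share that score higher against the reference with only that variant introduced than against the original.

For the second, align your Illumina data to the consensus and count breakpoint-crossing reads free of mismatches and indels. Compare with supported calls. Regional depth would hide a shortage.

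Write "uninformative junction" for shares below 0.3, noting any read shortage too. From 0.5 upward, write "probably poorly sequenced" if under five reads qualify, or "check alignment and caller" if plenty do. Leave intermediate shares open, and summarize deletions and duplications separately.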